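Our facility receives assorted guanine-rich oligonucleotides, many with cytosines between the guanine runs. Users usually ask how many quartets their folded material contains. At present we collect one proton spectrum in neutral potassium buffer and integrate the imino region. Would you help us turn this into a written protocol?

Add a pH series whenever loop cytosines might pair against a quartet. Their shifting protonation can conceal that whole layer at neutral pH, and lowering the temperature is no dependable remedy.

Fold once, then collect spectra spanning pH 4.5–9.4, including 5.0 and 5.8. Report A/(4a) from the most complete spectrum, with A being one conformer's summed Hoogsteen imino area and a its mean single-proton area. How often layers disappear is unknown, and some quadruplexes refold in acid, so require a persistent aromatic fingerprint and steady populations before extending the count to neutrality.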